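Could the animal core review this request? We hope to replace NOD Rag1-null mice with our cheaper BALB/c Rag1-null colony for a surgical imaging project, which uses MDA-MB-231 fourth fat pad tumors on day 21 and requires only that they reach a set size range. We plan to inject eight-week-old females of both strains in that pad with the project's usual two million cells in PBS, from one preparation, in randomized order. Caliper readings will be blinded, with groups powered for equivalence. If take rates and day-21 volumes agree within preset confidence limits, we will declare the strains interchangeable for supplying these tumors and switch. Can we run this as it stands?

Both strains lack mature B and T cells, but their innate immunity differs. NOD mice have weaker natural killer activity, lack complement C5, and carry a SIRPα variant that binds human CD47 especially well. Tumors could therefore take less often or grow more slowly in BALB/c hosts. That would appear directly in the proposed measurements, so it is a reason to perform the comparison.

The next consideration is whether agreement could mislead. Tumors of equal volume can differ in macrophage content, stroma, necrosis or metastatic spread, none of which calipers reveal. This would matter for a claim of biological equivalence, but the project requires only a size range, and the conclusion is limited to supplying such tumors. Likewise, growth curves might separate later, but the tumors are used on day 21, when they are being compared.

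Could something other than tumor growth produce matching readings? Cells in PBS leave no matrix plug to be mistaken for a tumor, and injection swelling should have resolved well before three weeks. Two million cells might overwhelm a host difference that a smaller inoculum would expose, but this is the dose the project actually uses. Noisy measurements could hide a difference in an ordinary significance test, whereas with preset equivalence limits, noise makes passing harder. One cell preparation, randomized order and blinded readings cover the main procedural biases, and assessing take rate prevents failed grafts from disappearing from the comparison.

The design matches the intended use in site, dose, timing and endpoint, so there is good reason to trust its result either way. The request can run as it stands, with the switch made if the preset criteria are met.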